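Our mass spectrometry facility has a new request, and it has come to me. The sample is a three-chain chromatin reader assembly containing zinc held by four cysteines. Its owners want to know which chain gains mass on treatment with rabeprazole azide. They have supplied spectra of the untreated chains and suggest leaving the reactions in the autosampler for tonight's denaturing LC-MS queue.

A spectrum will tell me where the adduct sits at injection. This one is an exchangeable disulfide, and hours among free thiols could erase it or shift it to another chain. Even the zinc ligands can attack once their modified site loses its metal.

So I'll add N-ethylmaleimide (NEM) together with the probe, trapping thiols as they appear. Coordinated cysteines are largely shielded from NEM but remain reactive towards the probe. Each vial gets 2 µM azide probe for 10 minutes at room temperature, at pH 7.5 with no reductants or chelators, followed by immediate desalting and injection.

The benefit is known only from gels of one complex, so I'll try 0, 1, 10 and 50 mM NEM and adopt the least that gives selective labelling. I also need NEM-only vials. Each chain's mass gain divided by 125 Da should approximate its non-coordinating cysteine count, and a surplus warns of damaged sites. Those spectra give my baseline for spotting the probe adduct, which the non-activatable thioether should fail to form. I'll report chain identity without claiming occupancy.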